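Anyone mapping phosphorylation would naturally suppose that changing a serine to alanine just takes away a phosphate. In a floppy protein region, though, it can also weaken binding at a nearby motif, probably because the partner touches that serine too. Several such changes add up, and phosphorylation gets blamed for everything. One residue can have more than one occupation.

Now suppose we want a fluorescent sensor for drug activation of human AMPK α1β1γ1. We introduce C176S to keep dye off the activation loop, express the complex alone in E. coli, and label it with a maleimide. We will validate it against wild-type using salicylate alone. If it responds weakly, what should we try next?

Notice that we have edited a residue for one reason and assumed its other jobs continue. Whenever those jobs fail too, we misassign the damage. Our serine corresponds to those alanines, but the unintended loss here is a phosphate on another subunit. We might decide that the thiol is indispensable, or that the dye is harmful, and abandon a usable sensor.

You couldn't deduce the details, so here they are. Wild-type autophosphorylates about 60% of its β1-Ser108 in bacteria, stabilising the drug pocket. C176S doesn't detectably do so, yet remains regulatable. It gives us Ser108-unphosphorylated enzyme without a phosphatase.

Unlike a missing side chain, that phosphate can be supplied afterwards. Try ULK1 and MgATP for thirty minutes, and verify that pSer108 appears without pThr172. Activation by 10 mM salicylate should rise above that of a sample given no ULK1. Because ULK1 has other sites on AMPK, include an S108A control before crediting the recovery to Ser108.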